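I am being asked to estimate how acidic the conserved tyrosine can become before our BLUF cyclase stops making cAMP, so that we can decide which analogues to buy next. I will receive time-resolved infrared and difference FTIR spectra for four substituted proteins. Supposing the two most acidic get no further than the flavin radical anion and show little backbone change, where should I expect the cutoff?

I cannot place it from those spectra. In vitro, OaPAC with 2,3-difluorotyrosine at position 6 looks stalled yet works efficiently in steady light, while more acidic analogues look stalled and show no detectable activity. Our cyclase might mislead me too, and its limit could differ.

I need rates at saturating ATP, in darkness and continuous blue light, for each variant, wild type and a blank. A small flavin red shift would be encouraging, though thin evidence. I will hold the order and set the cutoff only where activity reaches blank level while wild type responds.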